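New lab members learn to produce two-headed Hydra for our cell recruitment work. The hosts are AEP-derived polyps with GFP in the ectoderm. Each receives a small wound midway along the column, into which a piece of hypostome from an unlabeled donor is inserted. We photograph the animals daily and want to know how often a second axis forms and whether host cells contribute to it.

AEP is a poor choice when a prolonged wound alone must induce the head. After amputation and transverse impalement, it activates Wnt genes without making the ectopic heads that Basel and 105 make. Here the donor hypostome supplies an existing organizer, so that limitation does not apply. Use the AEP hosts and follow the usual grafting routine.

1. Choose healthy hosts of similar size and keep the graft position constant, because inhibition varies with distance from the host's head.
2. Wound some hosts without inserting tissue, so that new axes can be attributed to the graft.
3. Check attachment the next day and record lost grafts separately, since they do not test induction.
4. Follow the animals for about a week, which allows time for a mouth and tentacles to develop.
5. Divide the number of hosts with a second axis by the number with retained grafts to obtain the induction frequency.
6. Examine each new axis for GFP, because fluorescence distinguishes recruited host ectoderm from donor tissue.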